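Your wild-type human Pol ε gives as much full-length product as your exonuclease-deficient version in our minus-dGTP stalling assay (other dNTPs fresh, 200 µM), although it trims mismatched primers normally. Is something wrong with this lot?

Probably not. Normal trimming of mismatched primers shows that the exonuclease is active, and the likeliest explanation is the choice of omitted nucleotide. With no dGTP and the others at 200 µM, wild-type human Pol ε can read through a template C about as well as the exonuclease-deficient version, mainly by inserting A, which seems to escape proofreading. Lowering the dNTPs reduces this but may not separate the enzymes. This varies between labs, so check it on your templates.

I'd run both enzymes side by side on a template with a single A, G or T, omitting its partner, alongside your C template. Keep the three dNTPs at 200 µM, since low concentrations can hide the difference, and sample at 1, 2, 3 and 4 minutes. Use a several hundredfold excess of DNA so the wild type rarely gets repeated attempts at a stalled product. Match the two by their activity with all four dNTPs, and include that complete reaction as a control. Quantify bypass as full-length / (full-length + stalled). I'd expect the wild type to stall more strongly than the mutant at A, G or T. If so, use that template from now on.

The other possibility is a trace of dGTP, which would let both enzymes read through correctly and leave nothing to proofread. Fresh stocks can still contain it, and just 0.01% of 200 µM is 20 nM, comparable to the DNA in many assays. To check, raise the DNA and enzyme together fivefold. Contaminating dGTP, once used up, gives a roughly fixed amount of product, so the fraction reading through should fall. In that case, try another source of high purity dNTPs. Sequencing the new strand is more direct: G opposite C suggests contamination, while A supports misincorporation if the complete reaction gives G. If you must omit dGTP, try two or three consecutive Cs for a tighter stop.

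I'd only question the lot if the two remain indistinguishable at A, G and T with clean nucleotides and short times. At that point, compare it with another lot in a mismatch trimming time course, which would reveal a partial loss that an endpoint hides.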